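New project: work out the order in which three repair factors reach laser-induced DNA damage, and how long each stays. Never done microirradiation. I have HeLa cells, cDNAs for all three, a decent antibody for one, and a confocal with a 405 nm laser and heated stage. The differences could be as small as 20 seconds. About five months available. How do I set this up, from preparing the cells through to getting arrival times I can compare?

I'd image fluorescent fusions live, in pairs, because comparing factors within one cell removes much of the variability that would hide 20 seconds.

1. Spend two months making stable, low-expressing EGFP and mScarlet pairs, including swapped colours. Check fusion size and, ideally, rescue of depletion.
2. Plate on glass and image at 70% confluence in phenol-red-free medium, at 37°C with CO2 or HEPES.
3. Presensitise with 10 µM BrdU for 24 hours to favour strand breaks. Hoechst is quicker but complicates the damage. Skip sensitiser for oxidative lesions and single-strand breaks.
4. Using a 63x objective and the FRAP module, scan one thin stripe at 405 nm. Find the lowest dose giving reliable recruitment without pan-nuclear gamma-H2AX, then keep it constant.
5. Record five baseline frames, then every two seconds for five minutes. Measure departure separately, every one to two minutes for several hours.
6. Subtract background and divide stripe intensity by whole-nucleus intensity to correct bleaching. Scale each curve from baseline to peak.
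7. Compare onset and half-maximal times for about 30 cells per pair over three days, since a slow accumulator can still arrive first.

Pilot with transient transfections while the lines grow, and use your antibody to confirm endogenous recruitment. If one factor responds in only some cells, check cell-cycle stage. For residence time of individual molecules, add FRAP at the stripe.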